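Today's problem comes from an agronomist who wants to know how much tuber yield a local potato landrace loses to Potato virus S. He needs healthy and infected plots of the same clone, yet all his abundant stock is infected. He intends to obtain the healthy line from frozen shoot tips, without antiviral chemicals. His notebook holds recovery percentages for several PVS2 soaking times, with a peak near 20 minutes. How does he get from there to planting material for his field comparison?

He should extend the soak far past that peak, until only about 3–5% of the frozen tips produce shoots. His whole comparison depends on having a clean line, and plants raised at the peak will very likely still be infected. He could end up comparing two infected plots and calling the virus harmless.

You might suggest a shorter soak, to let ice destroy the infected cells. Expect that to give fewer plants that still carry virus S. A moderately long soak also falls short, as does an extreme one with no freezing. Osmotic and chemical injury may act together with the cold, although that explanation is unproven.

At the bench, he cuts 1 mm apical tips and gives them 24 hours in 0.3 M sucrose and 16 hours in 0.7 M. He tries PVS2 at 22°C for 120, 135 and 150 minutes. The tips then spend an hour on foil in liquid nitrogen, go into 1.2 M sucrose warmed to 40°C, and stand for 20 minutes at room temperature. After a night on 0.6 M sucrose, they move to recovery medium and stay dark for a week. He selects the time that leaves a few percent forming organized shoots, however many others look alive.

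Now he scales up. Regrowth fraction times clean fraction gives the yield per tip, y, and ln(0.05)/ln(1−y) tips gives a 95% chance of at least one clean plant. If he assumes 5% and 30%, he needs about 200, and should add a margin.

Very little evidence underlies these settings, so his own assays have the last word. He screens every regenerant by RT-qPCR at three months and repeats the test on negatives after three months under glass. Only then does he multiply a line for the healthy plots.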